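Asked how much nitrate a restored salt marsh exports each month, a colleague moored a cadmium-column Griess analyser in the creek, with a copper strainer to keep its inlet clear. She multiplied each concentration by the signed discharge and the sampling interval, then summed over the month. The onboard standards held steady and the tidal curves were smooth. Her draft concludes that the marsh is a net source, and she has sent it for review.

The export figure is not yet supportable. Copper inlets can depress readings by 20–90%, apparently because Cu(I) destroys the dye's diazonium precursor. Losses tend to rise with salinity, so undercounting salty inflow could create an apparent export. With cadmium reduction, clean standards miss this effect.

Run fresh flood and ebb water through both the strainer and an all-plastic inlet, in replicate, with realistic standing times. Calculate percentage bias as 100 × (strainer/plastic − 1). If the shortfall exceeds replicate scatter, remeasure through plastic before calculating export, since no single multiplier will repair the record.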